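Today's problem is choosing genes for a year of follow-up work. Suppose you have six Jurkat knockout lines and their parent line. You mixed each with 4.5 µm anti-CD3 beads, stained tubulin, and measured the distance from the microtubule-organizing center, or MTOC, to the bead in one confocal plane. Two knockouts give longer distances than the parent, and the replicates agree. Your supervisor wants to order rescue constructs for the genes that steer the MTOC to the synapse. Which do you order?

Order nothing yet, because you need to rank these lines again on a flat stimulatory surface. Jurkat cells can efficiently engulf anti-CD3 beads, and a swallowed bead can sit beside the MTOC with no surface synapse at all. Your two hits might simply be poor eaters. A rescue construct could restore uptake, shorten the distance, and seem to confirm the wrong story. Replicates repeat this bias, and non-activating beads cannot exclude it, since they may be swallowed less.

So give the cells something they cannot swallow. First, coat glass chambers with 25 µg/ml anti-mouse IgG for an hour at 37°C. Second, incubate each line with 1 µg/ml mouse anti-CD3 for 20 minutes on ice. Third, move the cells into the chambers for 15 minutes at 37°C, and fix with warm 4% paraformaldehyde. Fourth, stain with phalloidin and rabbit anti-tubulin. Why rabbit? An anti-mouse secondary would light up your stimulating antibody.

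Fifth, take z-stacks of random fields at about 0.2 µm steps and score every cell, at least 70 per condition. A cell is polarized when both xz and yz views show its MTOC centered and at the glass. Run each line on a non-activating adhesive surface too, and take any numerical cutoff from that distribution. Also report MTOC height divided by cell height, because a knockout might change spreading.

Can you salvage the old slides? Single planes can miss uptake, so you would need stacks with a membrane or cortical actin marker. Report the fraction of beads engulfed or deeply wrapped, and score only surface contacts. Jurkat uptake is a qualitative observation, and the resulting bias is unmeasured, so your own count matters. If uptake is rare, beads are usable. If it is common, even the remaining cells may be unrepresentative, and you should buy constructs for the lines that fail on glass.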